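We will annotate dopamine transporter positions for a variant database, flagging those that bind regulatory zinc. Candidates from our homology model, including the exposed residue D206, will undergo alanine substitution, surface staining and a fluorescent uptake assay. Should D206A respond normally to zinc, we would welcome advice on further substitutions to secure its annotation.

My concern is that the fallback changes the test while keeping the conclusion. If a component is dispensable, trouble caused by its substitutes may reflect only what they bring with them. Being sensitive to replacement is a different property from binding.

Lysine and cysteine can both alter zinc inhibition at 206, by an unestablished mechanism, yet the aspartate is probably not a ligand. Your database could thus give users a false explanation for every variant there. Published results are mixed, which makes a direct check necessary.

Record each substitution's effect, but do not award the flag for modest lysine or cysteine shifts after a silent alanine. Since some sites withstand losing a ligand, enter "side chain unnecessary for inhibition; contact doubtful". Then test other candidates, particularly D191, across submicromolar to millimolar zinc, and reserve "binds zinc" for positions whose distance to the metal in an experimental structure supports it.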